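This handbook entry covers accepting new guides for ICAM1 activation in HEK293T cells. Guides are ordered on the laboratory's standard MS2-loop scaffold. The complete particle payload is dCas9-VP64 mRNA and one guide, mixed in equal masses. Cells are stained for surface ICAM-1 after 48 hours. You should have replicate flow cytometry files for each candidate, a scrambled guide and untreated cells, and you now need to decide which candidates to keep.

1. Confirm the payload on the batch sheet. When SAM is delivered as three RNAs, too much MS2-p65-HSF1 can activate a promoter regardless of the guide, so that mRNA needs its own titration. These particles contain none, and MS2 loops do not supply an activator themselves. Proceed with the standard mixture.

2. Gate on live single cells and set one positive threshold using the untreated sample. A shared gate makes the candidates comparable, and excluding dead cells removes a source of nonspecific staining.

3. Subtract the percentage positive with the scrambled guide from the percentage positive with each candidate. This routine control accounts for the effects of delivering lipid and RNA.

4. Keep the guides that consistently exceed the control with acceptable viability, and rank them by that difference. The samples differ only in guide sequence, so the increase can be credited to the guide.

5. Dilute the best preparation as a whole to find the lowest effective dose. A simple dose curve is sufficient because there is no separate helper activator to balance.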